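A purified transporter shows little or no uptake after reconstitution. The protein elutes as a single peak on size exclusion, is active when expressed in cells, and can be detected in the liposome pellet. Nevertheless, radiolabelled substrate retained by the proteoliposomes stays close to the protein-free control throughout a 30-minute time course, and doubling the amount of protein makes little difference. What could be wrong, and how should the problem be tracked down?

The likeliest problem is a missing driving force or leaky vesicles, since either can leave uptake insensitive to protein amount. I'd check in this order.

1. Supply what the cells provided. An antiporter needs internal countersubstrate, and a symporter needs its ion gradient, often with a potassium and valinomycin potential. A uniporter only equilibrates, giving little signal. Try counterflow with 10 to 20 mM unlabelled substrate inside, sampling from 10 seconds.

2. Test whether the vesicles are sealed by trapping carboxyfluorescein, with and without protein. If they leak, add further rounds of fresh Bio-Beads and match the osmolarity. A pH dye will reveal subtler proton leaks.

3. Check recovery by taking vesicles with trapped label through the assay. If counts disappear, use faster, ice-cold washes or swap filters for spin columns.

4. Confirm insertion by flotation on a sucrose gradient, because aggregates also pellet. If the protein stays at the bottom, try detergent-destabilised preformed liposomes at about 100:1 lipid to protein by weight.

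5. Try more native lipids, adding PE, anionic lipid or cholesterol as appropriate. With anionic lipids in low-salt buffer, especially with a chelator, try about 1.5 mM free magnesium throughout, as these membranes may be unstable without divalent cations.

If all that fails, test ligand binding or ligand-induced thermal stabilisation, since a single peak doesn't prove activity. If neither is detectable, repurify in milder detergent with lipid present, and assay native membrane vesicles to see whether a partner was lost.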